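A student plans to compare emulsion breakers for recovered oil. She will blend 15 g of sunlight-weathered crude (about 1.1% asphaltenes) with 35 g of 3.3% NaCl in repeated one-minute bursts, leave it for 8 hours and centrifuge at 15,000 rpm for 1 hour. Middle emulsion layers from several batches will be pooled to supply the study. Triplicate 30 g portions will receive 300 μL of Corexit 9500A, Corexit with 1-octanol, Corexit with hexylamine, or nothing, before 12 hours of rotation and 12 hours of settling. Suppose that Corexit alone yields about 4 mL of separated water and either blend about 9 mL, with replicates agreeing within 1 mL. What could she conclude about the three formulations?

The comparison depends on the portions differing only in what is added. One concern is that a laboratory emulsion with just 1.1% asphaltenes might shed water unaided, during storage or the 24-hour test. However, sunlight weathering produces polar, surface-active material that helps stabilise water droplets, and the stock is the layer that survived an hour at 15,000 rpm. That is a far harsher separating force than standing under gravity, so substantial spontaneous breaking is unlikely. Portions drawn from one mixed pool and run together also share any ageing, and the untreated portions measure it directly. To create the 5 mL gap, instability would have to affect both blends consistently while sparing Corexit alone, which the close replicates and common stock give no reason to expect.

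A second possibility is that the additives contribute to the measured water layer, an error that would not cancel because hexylamine and octanol partition differently. The entire dose is only 0.3 mL, however, so it cannot account for an extra 5 mL. Likewise, centrifugation may have changed the stock's water content from the original 70%, but it does so for every treatment. That affects a calculated percentage recovery and leaves the ranking intact.

She could therefore conclude that, at this dose and in this emulsion, both blends release a little over twice as much water as Corexit alone, a difference well beyond the replicate spread. The octanol and hexylamine blends cannot be distinguished from each other. Any water released by the untreated portions, probably little, should be subtracted when stating each formulation's own effect, and it would leave the 5 mL advantage unchanged. The result establishes the blends as the better emulsion breakers under these conditions, without showing whether the additives cooperate with Corexit or act independently.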